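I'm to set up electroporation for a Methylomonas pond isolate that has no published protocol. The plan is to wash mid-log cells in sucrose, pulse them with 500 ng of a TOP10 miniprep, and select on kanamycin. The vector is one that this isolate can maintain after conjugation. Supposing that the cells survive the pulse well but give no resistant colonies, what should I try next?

I could vary the voltage for weeks, yet every attempt would use DNA made by the same foreign cell. DNA keeps the methylation pattern of its maker, and a recipient may destroy molecules whose pattern is wrong for it. No electrical setting would repair that. Here TOP10 supplies Dam and Dcm marks, and I don't know how my isolate responds to either. I might call it impossible to electroporate when it only rejects this preparation.

Nor can I borrow an answer from its relatives. Methylotuvimicrobium alcaliphilum needs plasmid grown in Dam⁺ Dcm⁺ E. coli and fails with DNA lacking Dcm or both marks, probably because unprotected sites get cut. Yet M. buryatense can reject that same doubly marked DNA while accepting plasmid reisolated from its own cells.

So DNA source is a suspicion that I need to test. I'll prepare the vector from TOP10 for both marks, BL21 for Dam only and JM110 for neither, and also reisolate some from a transconjugant of the isolate. I'll pulse equal amounts into one batch of cells, with a no-DNA control, in about three trials, and confirm colonies by PCR. If source matters, the yields should separate, and I'll tune the pulse using the best preparation.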